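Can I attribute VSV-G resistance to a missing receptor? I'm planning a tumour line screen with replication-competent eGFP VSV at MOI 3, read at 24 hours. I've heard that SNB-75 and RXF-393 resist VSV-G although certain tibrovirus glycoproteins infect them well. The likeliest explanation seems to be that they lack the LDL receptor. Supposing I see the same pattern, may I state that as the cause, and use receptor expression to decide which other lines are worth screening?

No to both. The effect itself is solid: these two lines resist the VSV-G virus, and the same core infects both efficiently when it bears Beatrice Hill virus G. Because only the glycoprotein differs, the cells evidently support the core and its reporter, and you can say outright that the block is in VSV-G-mediated entry.

The swap does not identify a receptor, any other host factor, or the step of entry that fails. Your explanation is unproven, and a selection rule built on it would be too. Even a perfect predictor of VSV-G resistance would not tell you which lines admit other envelopes.

Run all your glycoproteins on all your lines, since each of these two also resists at least one tibrovirus glycoprotein. Keep every line that something infects strongly. Give percentages of positive cells with VSV-G alongside, because dividing by its weak signal would inflate the rest. If you see the pattern, write: "These lines support the reporter core but restrict VSV-G-mediated entry, for reasons that remain to be identified."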